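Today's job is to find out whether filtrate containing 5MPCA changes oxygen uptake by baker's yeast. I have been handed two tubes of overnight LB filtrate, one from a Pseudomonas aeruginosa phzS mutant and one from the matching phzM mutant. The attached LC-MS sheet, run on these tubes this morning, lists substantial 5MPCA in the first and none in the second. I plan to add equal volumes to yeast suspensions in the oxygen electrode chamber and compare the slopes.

First I should ask whether the compound is really in my tube. A phzS label alone would not tell me. At least one P. aeruginosa strain gives phzS mutants with scarcely any 5MPCA in overnight LB supernatant, and with such material I could wrongly call the compound inactive. Starting from nothing, I would choose the E. coli producer that expresses phzA-G, phzM and a late-frameshifted phzS. Since what one lab finds does not always hold in the next, I would check either source at m/z 239.0815.

That measurement is already on my bench. It was made today on these very tubes, and it shows plenty of 5MPCA. I have no reason to switch sources.

The phzM filtrate gives me a control for the other secreted products. I will start with air-saturated suspensions at equal cell density, alternate the treatments, and record each filtrate without yeast to allow for any oxygen it consumes itself. I am using the supplied tubes this afternoon and comparing the corrected uptake rates.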